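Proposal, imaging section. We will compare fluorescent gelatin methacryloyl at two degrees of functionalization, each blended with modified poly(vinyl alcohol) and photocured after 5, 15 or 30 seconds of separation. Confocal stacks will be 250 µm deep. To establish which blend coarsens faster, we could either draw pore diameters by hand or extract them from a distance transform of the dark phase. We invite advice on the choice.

Review. The automated option defines a boundary purely by how it looks. Such definitions sweep in unrelated objects, sometimes in only one experimental group. In virus-treated bacterial cultures, for instance, mutants unable to build biofilm can still clump, and software that scores every dark object conceals their defect.

Your equivalent is a droplet of labelled gelatin trapped within a growing pore. The transform measures to it as though it were a wall, and a central one can halve the inscribed diameter even when every voxel is correctly classified. If only one blend traps droplets, it will falsely appear to coarsen more slowly.

I favour measuring by hand, wall to wall and ignoring droplets, in both blends. Look especially closely at the 30-second stacks. If you later automate, count matrix islands fully enclosed by pore space in 3D as pore, and validate against the manual values, including droplet-free stacks to reveal any offset between methods.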